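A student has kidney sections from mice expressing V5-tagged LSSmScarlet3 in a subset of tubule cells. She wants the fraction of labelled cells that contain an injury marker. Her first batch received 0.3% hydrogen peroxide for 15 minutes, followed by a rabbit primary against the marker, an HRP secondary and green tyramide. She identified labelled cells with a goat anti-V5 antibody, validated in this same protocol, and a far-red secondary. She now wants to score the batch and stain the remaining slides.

Question 1. What would a hasty verdict on this batch get wrong?

It would reject sound data on seeing peroxide and LSSmScarlet3 in the same protocol. This block can indeed destroy the protein's native fluorescence, despite its tolerance of acid and denaturants. Counts based on that fluorescence would miss weak expressers or fail altogether. Her counts, however, come from far-red antibody staining of the V5 tag, which does not require the protein to fluoresce.

Question 2. What must hold for her readout to be valid, and does it?

The epitope must survive processing, and the two antibody signals must be distinguishable. Validation in the same protocol covers the first requirement. Goat and rabbit primaries, detected with suitably cross-adsorbed secondaries, cover the second. She can therefore keep the block, which suppresses endogenous peroxidase that might otherwise deposit green tyramide in the wrong places. A dark native red channel would have no bearing on her result.

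Question 3. How should she finish the experiment?

She should treat the remaining slides exactly like the first batch.

1. Rinse in PBS, apply 0.3% hydrogen peroxide for 15 minutes, and wash three times for 5 minutes.
2. Block in normal serum from the secondary host, such as donkey, and incubate with both primaries at their established dilutions.
3. Wash, add the anti-rabbit HRP conjugate, wash again, and develop the green tyramide for the established time.
4. Wash, add the far-red anti-goat secondary, wash once more, and mount.
5. Image at constant settings, using reporter-negative kidney and sections lacking each primary to set thresholds.
6. Identify V5-positive cells first, and then score them for the injury marker.

For each mouse, the answer is the number of double-positive cells divided by the number of V5-positive cells, with the first batch included.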